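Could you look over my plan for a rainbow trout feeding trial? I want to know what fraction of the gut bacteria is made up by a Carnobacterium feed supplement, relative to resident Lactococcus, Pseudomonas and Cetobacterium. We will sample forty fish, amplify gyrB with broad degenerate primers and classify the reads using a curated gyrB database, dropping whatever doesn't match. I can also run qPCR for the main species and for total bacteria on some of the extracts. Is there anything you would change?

Classify against a database holding both gyrB and parE, and drop nothing until you have done so. Broad gyrB primers also amplify parE, a closely similar paralogue, in Firmicutes. In meat and fish communities it can account for most Carnobacterium reads, so that discarding it reduces the count anywhere from about threefold to twentyfold. Pseudomonas and the Fusobacteria in those communities yield only gyrB and lose nothing. If your gut samples behave similarly, your current plan could make a well-established supplement look scarce.

Here is how I would proceed.

First, label each reference by gene and species, and make a table with separate gyrB and parE counts for every species in every fish. This will identify parE reads that would otherwise sit in the unassigned pile.

Second, work out parE / (gyrB + parE) for each species. Your primers and community could give different shares from those seen in food, so use your own values. Should they all be negligible, your original counting is fine.

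Third, if they are appreciable, add the two counts for each species and divide by the total reads of both genes in that fish. Don't halve the result for Carnobacterium or any other species with two products. Keep a gyrB-only table alongside it.

Fourth, use your qPCR. Multiply the proportions in each table by total bacterial load and compare them with the species-specific values. Summing is a serviceable way to count, but I wouldn't promise that it will beat gyrB alone. Some parE-rich taxa stay too low afterwards, and Lactococcus can come out on the high side, so examine each species individually. Treat any that is still severalfold out as unreliably measured.

Repeat the share calculation and the qPCR comparison if you alter the primers or cycling conditions. For this trial, report the supplement's fraction from the summed table unless it tracks your qPCR more poorly than the gyrB-only one.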